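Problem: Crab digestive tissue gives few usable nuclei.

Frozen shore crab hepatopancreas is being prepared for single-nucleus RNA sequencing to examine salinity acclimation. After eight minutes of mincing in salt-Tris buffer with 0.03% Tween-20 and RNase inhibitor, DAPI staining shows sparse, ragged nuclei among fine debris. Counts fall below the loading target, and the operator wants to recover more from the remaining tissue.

Likely cause: The nuclei are being destroyed after release. Freezing and thawing can open fragile digestive cells, leaving their nuclei exposed to Tween. Stronger lysis, the usual response to low yield, would then make matters worse, and inhibitors should not be expected to help.

Remedy: Try a detergent-free preparation on spare tissue.

1. Let 10–50 mg of frozen tissue thaw directly in 1 mL of ice-cold 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA.
2. Cut finely for one minute. Triturate for 30 seconds with a P1000 and another 30 with a P200.
3. Filter immediately through 40 µm and then 20 µm mesh, rinsing with 1 mL of buffer.
4. Add 3 mL of the same salts containing 40 U/mL RNase inhibitor, pellet at 500 g for five minutes at 4°C, and resuspend gently.

Check: Support for this approach is qualitative and comes from shrimp, so compare stained crab nuclei prepared with and without Tween. Increase disruption only if nuclei are visibly trapped in cells or fragments.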